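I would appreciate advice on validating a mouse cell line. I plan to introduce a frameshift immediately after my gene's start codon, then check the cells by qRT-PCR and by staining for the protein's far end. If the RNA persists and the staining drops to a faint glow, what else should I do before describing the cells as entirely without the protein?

An early frameshift leaves the later coding sequence intact, and mRNA that survives can still produce a little protein. Mouse Ki-67 does this, although your gene may differ. Dismissing the glow could therefore disguise a partial loss, even if discovery mass spectrometry found no peptides.

Leave the signal unresolved and never use these cells as the blank. Make an independent deletion of the full coding region, verify the locus and the loss of transcript, and stain both lines beside wild type. Claim absence only if your mutant matches that null. Otherwise, claim depletion.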